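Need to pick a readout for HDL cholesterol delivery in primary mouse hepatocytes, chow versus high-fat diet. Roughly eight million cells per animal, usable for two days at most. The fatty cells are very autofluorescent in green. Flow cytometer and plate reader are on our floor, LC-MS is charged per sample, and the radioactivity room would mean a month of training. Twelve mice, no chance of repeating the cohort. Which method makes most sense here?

I would use DiI-HDL, extract the cells and read on the plate reader. DiI avoids the worst green autofluorescence, and extraction avoids losing fragile, fatty hepatocytes in the cytometer.

- Plate 200,000 cells per collagen-coated 12-well plate well and assay the same day after attachment, since SR-BI function can change in culture. Beware that Percoll cleanup can discard the fattiest cells.

- Give 10 µg/mL HDL protein for two hours in serum-free medium with 0.5% BSA.

- Run triplicates of probe alone, probe with 40-fold excess unlabeled HDL, and no probe for every mouse. Add BLT-1 wells to test SR-BI dependence.

- Wash, extract with isopropanol and read near 530/580 nm, then normalize to protein or DNA. Spike standards into both chow and fatty extracts to check that they respond equally.

DiI is a proxy for HDL lipid transfer. If your claim must concern cholesterol itself, LC-MS with HDL carrying deuterated cholesteryl ester is better. You have enough cells to label parallel wells, freeze the pellets at −80°C and pay for analysis later, which is good insurance for a single cohort. Radiolabeling is worth the training only if you need the classic selective uptake measurement.

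Rehearse everything on a spare mouse, ideally a fatty one, and process both diets on each isolation day.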